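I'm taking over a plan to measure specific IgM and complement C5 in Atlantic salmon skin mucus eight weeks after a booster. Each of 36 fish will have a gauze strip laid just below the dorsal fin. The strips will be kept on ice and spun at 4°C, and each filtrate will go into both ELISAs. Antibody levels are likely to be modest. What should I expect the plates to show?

Anyone would ask about variation along the body, but the fixed sampling site takes care of that.

I'm more interested in the step where scarce molecules sit in a material that we treat as mere packaging. With so much surface available, even feeble attractions can remove a fair share from solution. I remember that magnetic beads used to hold vesicles during RNA loading adsorb the RNA themselves. That makes loading read high, since the beads go into the assay.

My gauze goes into the bin, so anything it holds will read low. The analogy can't tell me which protein, but limited salmon evidence can. I expect reasonable C5 values and depressed IgM, with some real responders below the cutoff. We might wrongly decide that the booster did little.

Using gauze on every fish won't make its recovery good. It loses specific IgM, probably by binding, while medical wipes preserve IgM but lose C5, and cotton loses both. I'll test our own supplies on split 300 µL aliquots of scraped mucus, spun in filter tubes with each material or without any. Recovery is 100 times the absorbent concentration divided by the control concentration. If the pattern holds, each fish gets a wipe for IgM and separate gauze for C5, never pooled.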